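It is tempting to dismiss a partnership when one membrane protein pulls down another but the reverse experiment fails. Yet real subunits often come down in only one direction, possibly because tags are buried or complexes separate during capture.

Likewise, when neurons are silenced with tetanus toxin and marked by a fluorescent reporter, dark synapses seem active. But the toxin works at expression levels too low to see, so some are silent. Both tests miss real cases by demanding a sign that only some display.

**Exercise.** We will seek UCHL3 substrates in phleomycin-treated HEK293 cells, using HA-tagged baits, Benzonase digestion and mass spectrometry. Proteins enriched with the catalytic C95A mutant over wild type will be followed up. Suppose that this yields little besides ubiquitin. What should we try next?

**Solution.** Preference for the mutant is our demanded sign, like reverse capture or fluorescence, and substrates without it go uncounted. UCHL3 supplies an example, although only from qualitative blots. Wild type binds Ku80 and deubiquitylates it in vitro, whereas C95A loses it, probably because free ubiquitin occupies the active site. Scaling up would leave such a protein on the wrong side of the cutoff.

Make wild type the main bait and compare it with tag alone, starting at twofold enrichment and a 5% false discovery rate. Retain consistent wild-type-only binders as candidate substrates. Give them priority if a blot shows strong mono- or di-ubiquitin bands only with the mutant, and test them with recombinant enzyme.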